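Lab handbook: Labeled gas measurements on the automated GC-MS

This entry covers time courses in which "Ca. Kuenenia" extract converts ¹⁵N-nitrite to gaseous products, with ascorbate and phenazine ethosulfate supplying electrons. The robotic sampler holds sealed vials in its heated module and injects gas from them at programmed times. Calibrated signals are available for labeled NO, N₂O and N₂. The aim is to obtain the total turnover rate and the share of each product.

1. Disable the agitator in the sampler program. Headspace routines commonly shake to speed equilibration, but shaking has been observed to slow nitrite reduction by these extracts.
2. Use 0.3 mL per 20 mL vial under helium. The large gas volume supports activity, and NO should cross the thin liquid layer in minutes.
3. Use 20–40 µg/mL protein, 200 mM phosphate at pH 6.2, 1 mM ascorbate and 0.2 mM mediator, then add 0.5 mM labeled nitrite. More acidic mixtures risk abiotic reduction.
4. Hold at 30 °C in darkness and spread injections over two to four hours, because products build slowly. Include extract-free vials to measure background.
5. Sum the moles as NO + 2 × N₂O + 2 × N₂, since NO can react onward. Include dissolved gas using Henry's law, and confirm the sum against nitrite loss. Its background-corrected slope gives turnover, and each term over the sum gives that product's share.
6. Restore agitation only if blanked runs with it on and off show a gain. The warning rests on little evidence, and its mechanism is unknown.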